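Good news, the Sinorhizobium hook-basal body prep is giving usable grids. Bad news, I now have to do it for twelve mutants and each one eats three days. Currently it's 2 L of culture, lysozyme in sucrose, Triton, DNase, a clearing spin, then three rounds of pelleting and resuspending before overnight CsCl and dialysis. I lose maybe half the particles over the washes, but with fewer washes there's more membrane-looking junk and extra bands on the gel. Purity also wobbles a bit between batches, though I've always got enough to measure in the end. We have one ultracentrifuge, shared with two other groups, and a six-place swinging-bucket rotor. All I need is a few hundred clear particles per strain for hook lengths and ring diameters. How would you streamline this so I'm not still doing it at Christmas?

I'd drop the CsCl and dialysis, shrink the cultures and process six strains at once. You only need particles you can measure, so extra bands and variable purity don't matter unless debris hides the hooks or rings.

Try this first on wild type, comparing with your existing grids:

1. Grow 250 to 500 mL per strain, harvesting at your usual density. Freeze the pellets if a frozen test sample lyses well.
2. Scale down the lysozyme, Triton and DNase steps, keeping the clearing spin.
3. Pellet once at about 100,000 × g for an hour, using all six buckets.
4. Soak the pellets in 50 to 100 µL of Triton-containing buffer, clear for two minutes in a microfuge, and negatively stain. Rinse grids on two or three water drops first to remove detergent.
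5. Wash again only where membranes obscure particles. A wash at pH 11 with Triton helps disperse vesicles, but check that your rings survive it. If debris persists, leftover peptidoglycan may be holding it together, so test on half a sample whether 0.5 mg/mL lysozyme and 5 mM EDTA (pH 7.5, 15 minutes, 37 °C) before repelleting gives cleaner grids.

Twelve mutants plus wild type need three batches, roughly a week of preps, with spare buckets for repeats. For sparse grids, adsorb longer before growing more culture, and reserve CsCl for stubborn strains.

Keep magnification fixed and measure every intact, unobscured particle to avoid selection bias. Mutant rings may be fragile, so confirm interesting differences in an independent prep alongside identically treated wild type.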